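# ATc induction can miss growth-inhibitory genes that transformation without TetR reveals

When screening vapC toxin genes on the Tet-regulated episomal plasmid pSE100, one would expect anhydrotetracycline (ATc) induction to expose every inhibitor. It does not. In Mycobacterium smegmatis, Rv3320c scores negative on induction, yet cuts transformation by about a thousandfold or more in cells lacking TetR. Weaker tetR expression with up to 200 ng/mL ATc also misses it, though that is less certain.

Inhibition depends on protein level, and induction can fall short of full expression. For the VapC Rv2546, three hours at 50 ng/mL ATc yields less protein than omitting TetR. Residual repression may explain why Rv3320c is missed, but this isn't established, and cells establishing a plasmid after electroporation could instead be more vulnerable.

## Steps

1. Transform every construct, including induction negatives, into cells lacking TetR, alongside an equal amount of empty vector. This detects the inhibitors that induction finds, plus a minority that it misses.

2. Divide each construct's colonies per microgram by the empty vector's. In M. smegmatis, expect inhibitors to fall at least a thousandfold, while other constructs can fall about tenfold.

3. Transform the same DNA preparations into cells carrying TetR, and plate without ATc to control for DNA quality.

4. Test these transformants by induction too. Spotting tenfold dilutions on agar containing 0 to 50 ng/mL ATc works. Sample liquid M. smegmatis cultures within hours, as viable counts can rebound within a day.

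5. For important negatives, sequence the promoter and insert from transformants, and compare tagged protein with a known inhibitor by Western blot. Protein can remain scarce even without TetR.

## How far this applies

Induction also misses Rv3320c in M. tuberculosis H37Rv, where it is the strongest of these inhibitors without TetR. However, not every inhibitor has a large effect there: Rv0549c is only modestly inhibitory even without TetR. Omitting TetR also does not expose every toxin. Rv0627, Rv2010, Rv2548 and MSMEG_1284 stay negative on pSE100 despite being toxic in other expression systems.

Start with both assays in similar repressor-controlled screens, although the gain isn't established for other gene families, promoters, repressors, integrated constructs or non-mycobacterial hosts. Induction remains the right tool for following dose response and timing in established cells.

Never call a gene non-inhibitory from induction alone. Score it as inhibitory if either assay is positive, noting which, and as negative at the expression achieved only if both are negative.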